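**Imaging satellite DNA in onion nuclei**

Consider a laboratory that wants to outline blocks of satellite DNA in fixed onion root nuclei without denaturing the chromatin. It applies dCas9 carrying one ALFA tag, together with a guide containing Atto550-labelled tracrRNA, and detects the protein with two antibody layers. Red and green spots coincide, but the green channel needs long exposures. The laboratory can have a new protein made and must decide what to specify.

The decision that matters most is the total number of tags. A cautious increase to three adjacent copies achieves almost nothing, perhaps because the bulky antibodies obstruct one another. Beyond three, each doubling roughly doubles the signal until twelve is reached. Three tags at each end therefore deliver only about half the brightness of six at each end. Going on to twelve at each end weakens labelling and raises background.

Specify, from the N terminus, six ALFA tags, dCas9, six ALFA tags and a histidine purification tag. Join neighbouring copies with five-residue glycine-serine linkers. These follow the established design but do not themselves brighten the stain. Sharing the tags between the ends helps only slightly.

The procedure is as follows.

1. Bind the protein-guide complex to the nuclei, then wash, post-fix and block as for standard CRISPR-FISH.
2. Add minibody, an anti-ALFA nanobody fused to rabbit Fc, at 1:500 in 1% BSA/PBS. Incubate for one hour at 37°C in a humid chamber.
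3. Give three five-minute washes in PBS.
4. Add Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C, and repeat the washes.
5. Dehydrate, air-dry and mount with DAPI.
6. Confirm that green and red foci overlap.

To judge the improvement, use both proteins at the same concentration and measure 25 to 50 nuclei for each. Calculate (green foci − green background) / (red foci − red background), sampling background from parts of the nucleus without foci. Examine absolute intensities as well, because a poorly binding protein can still give a good ratio.

The dilutions are starting points and should be titrated against a no-guide control. Support for the layout comes only from an abundant plant centromere repeat, so check it on each new target. Its performance on single-copy loci and in living cells is unknown.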